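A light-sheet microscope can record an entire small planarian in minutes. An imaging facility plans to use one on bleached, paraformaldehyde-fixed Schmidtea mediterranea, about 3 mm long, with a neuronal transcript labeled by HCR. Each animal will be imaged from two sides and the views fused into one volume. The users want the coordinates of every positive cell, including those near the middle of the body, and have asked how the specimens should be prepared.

The preparation follows from what the camera receives. For a cell at depth z, write

recorded signal ≈ N × A(z) × R × F × T(z).

N is the number of target transcripts, A is the fraction reached and amplified, R is the fraction of probe retained through washing, F is the fluorescence surviving in the mountant, and T is the optical throughput. Fusing two views helps T. It cannot recover label that is absent, so light-sheet specimens need the same chemistry as confocal ones.

Start with A, which must be both high and nearly constant with depth. Proteinase K makes it more constant but scarcely raises cell brightness. DEEP-Clear S1 does both, and digestion adds nothing further. Its detergent, urea and amino alcohol may extract lipid and loosen tissue, although that explanation is unproven. Therefore, fix, reduce, store in methanol, rehydrate and bleach in formamide/peroxide, then incubate in S1 for 30 minutes at 37°C. Wash in SSCT (5× SSC with 0.1% Triton X-100). Prehybridize for 30 minutes and hybridize with 10 nM probes for two hours, both at 37°C.

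Next consider R. Cooler washes are less stringent, and washing at about 23°C gives roughly threefold more signal than at 37°C. Use four 30-minute changes of HCR wash buffer. Rinse in SSCT, equilibrate in amplification buffer, and amplify overnight at room temperature with each hairpin at 60 nM. Wash in SSCT for over an hour, post-fix for ten minutes in 4% paraformaldehyde, quench for ten in 0.125 M glycine, and wash again.

Finally, F multiplies everything. Scale S4 may seem a natural immersion medium, but it takes HCR fluorescence to essentially zero. Use 80% glycerol with compatible optics.

The support for these choices is narrow, so plot per-cell intensity against depth at fixed settings and check central planes by hand. Confirm specificity with no-probe animals and tissue known to lack the transcript.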